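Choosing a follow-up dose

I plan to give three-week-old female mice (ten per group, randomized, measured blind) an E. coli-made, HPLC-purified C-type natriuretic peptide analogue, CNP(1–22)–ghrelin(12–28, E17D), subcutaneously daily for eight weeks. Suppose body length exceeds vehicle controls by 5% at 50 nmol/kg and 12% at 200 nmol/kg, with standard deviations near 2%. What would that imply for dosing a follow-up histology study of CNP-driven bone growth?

Your gains would be about 2.5 and 6 standard deviations above vehicle, with clear separation between doses, so the main question is whether they reflect CNP activity.

The ghrelin tail deserves a look, because stimulating growth hormone release could also lengthen mice. However, activating the ghrelin receptor depends on ghrelin's first few residues, including the acylated serine at position 3. Your fragment starts at residue 12 and lacks that whole region. Its plausible contribution is longer exposure to CNP, which acts on NPR-B in the growth plate.

I also considered what comes with production and handling. At roughly 4.3 kDa, your high dose is about 0.9 mg/kg, or 10 to 20 μg per mouse. Any trifluoroacetate counterion would amount to only a few micrograms, and HPLC should leave little endotoxin. Neither is a credible cause of 12% extra length, and inflammation would tend to stunt growth. Adsorption to tubes could trim the lower dose somewhat, but that wouldn't change which dose works better.

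I'd use 200 nmol/kg daily for the histology study, with the same starting age, route and vehicle control. It gives the larger effect and the best chance of clearly showing widened growth plates, particularly in the hypertrophic zone. Keep 50 nmol/kg as a second arm if you want a graded response, bearing in mind that two doses don't locate the maximum. Collect some bones after two to four weeks, while the plates are most active, as well as at eight weeks for final length.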